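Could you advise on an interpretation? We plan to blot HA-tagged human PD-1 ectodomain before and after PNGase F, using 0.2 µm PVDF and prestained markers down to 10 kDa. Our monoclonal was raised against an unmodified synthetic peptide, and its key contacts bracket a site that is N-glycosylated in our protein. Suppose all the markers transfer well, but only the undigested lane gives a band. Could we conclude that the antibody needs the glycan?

Most people would ask whether the smaller product had passed through the membrane, but fine-pore PVDF that retains your smallest marker makes that unlikely.

What catches my attention is that your treatment acts inside the region being recognised. A narrowly tuned detector can miss a new variant of its target, and its silence doesn't tell you what changed. X-ray scattering has this difficulty with certain peptide fibrils, which keep their β-sheets yet lack the usual identifying peak, possibly because they pack differently.

Your variant would be the digested epitope. PNGase F removes the sugar and also changes asparagine into aspartate, so the product differs from the peptide your antibody was raised against. You could lose the signal and wrongly label the antibody glycan-dependent.

So no, that conclusion wouldn't follow. Even antibodies that need no glycan can go blank after PNGase F if they span the site, and the asparagine needn't be a key contact. The evidence is thin and the charge explanation untested, so check your own case. Confirm recovery with a protein stain and an anti-HA blot. Add an EndoH digest, which may stay detectable, although it won't remove complex glycans. Then compare binding to two sugar-free epitope peptides, one with asparagine and one with aspartate. Binding to the first alone would show that the glycan is unnecessary and implicate the conversion.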